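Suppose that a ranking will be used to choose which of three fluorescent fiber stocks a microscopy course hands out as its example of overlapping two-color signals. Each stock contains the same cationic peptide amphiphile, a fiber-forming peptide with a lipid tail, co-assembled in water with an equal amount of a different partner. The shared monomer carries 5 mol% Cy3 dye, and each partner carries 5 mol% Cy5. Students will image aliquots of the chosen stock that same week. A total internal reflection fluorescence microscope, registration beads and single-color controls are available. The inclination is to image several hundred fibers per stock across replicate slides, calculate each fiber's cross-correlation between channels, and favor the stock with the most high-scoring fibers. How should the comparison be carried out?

Each score will describe how closely two diffraction-limited images of a fiber match. At a resolution of roughly 250 nanometers, a molecularly mixed fiber and a bundle of separate Cy3 and Cy5 fibers can look alike. That would undermine a claim about co-assembly, but the course needs overlapping signals, and either structure supplies them.

Could the overlap come from the optics? Cy3 emission leaking into the Cy5 channel would raise the correlation, while a chromatic offset would lower it for such thin objects. The single-color controls measure the first and the beads correct the second, so both are covered by ordinary use of what we have.

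The dye loading deserves a thought, because 5 mol% puts fluorophores within a few nanometers of one another in a mixed fiber, close enough for energy transfer and self-quenching. Cy3 could therefore be dimmest in the best-mixed stock. Correlation is insensitive to a uniform change in brightness, however, until the signal approaches the noise. If it gets that faint, students would also struggle to see both colors, so a lower score would be appropriate for our purpose.

Then there is the question of whether the fibers we score represent those the class will see. Cationic fibers stick to negatively charged glass, and the evanescent field shows only material near that surface, so we may sample a biased part of each suspension. Students imaging aliquots on glass will meet much the same selection. Replicate slides capture preparation differences, and use within the same week leaves limited time for aging to reorder the stocks. With 300 fibers, the sampling error on a proportion is at most about three percentage points before slide variation, enough to reveal a difference that matters in class.

We can be fairly confident in the proposed comparison and should carry it out as intended, scoring registered images identically and choosing the stock with the largest share of high-scoring fibers. It measures the very appearance the students are meant to observe.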